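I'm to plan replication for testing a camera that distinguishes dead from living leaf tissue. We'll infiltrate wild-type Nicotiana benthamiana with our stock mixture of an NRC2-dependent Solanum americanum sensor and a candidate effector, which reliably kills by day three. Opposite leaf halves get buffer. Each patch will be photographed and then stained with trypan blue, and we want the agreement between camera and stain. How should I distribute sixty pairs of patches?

A sensor running on another species' partners makes me pause, because it can activate them unprompted. This one might be firing N. benthamiana's NRC helpers with no contribution from the effector. If I were claiming recognition, that could make the claim false.

My question, though, is only whether the camera sees death where the stain does. Every patch gets its reference label from staining, whatever started the response. Effector-independent death would be just as good a specimen, so I'll keep the plants and mixture as they are.

What needs sampling is variation in leaves and lighting. I'll use fifteen plants over three imaging days, with two leaves each and two pairs per leaf. I'll score the stain blind and calculate agreement, treating plants as the independent units.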